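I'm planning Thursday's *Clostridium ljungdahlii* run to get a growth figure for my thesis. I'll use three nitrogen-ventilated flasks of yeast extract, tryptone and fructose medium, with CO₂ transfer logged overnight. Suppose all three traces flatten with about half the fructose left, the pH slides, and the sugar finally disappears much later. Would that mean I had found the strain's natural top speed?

No, in this medium that plateau means too little iron. Matching flasks would only share the shortage, and falling pH wouldn't prove that acid was responsible. For DSM 13528 on 5 g/L fructose at 37°C without pH control, 20 µM iron(II) removes the plateau and cuts batch time roughly in half. I need to check that with my ingredients, so I'll seed four flasks from one active preculture and give two 8 mg/L ammonium iron(II) sulfate hexahydrate. I'll track CO₂, OD, pH and sugar, and take my figure from cultures that accelerate until the fructose is gone.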